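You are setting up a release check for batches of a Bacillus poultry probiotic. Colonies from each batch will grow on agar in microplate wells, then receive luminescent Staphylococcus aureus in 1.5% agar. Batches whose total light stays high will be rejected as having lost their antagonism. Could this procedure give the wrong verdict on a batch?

Yes, it could reject an active batch. Reporter cells sometimes persist in a glowing band around a strong producer, keeping the well's total high. My own suspicion is that hydrophobic antibiotics travel too slowly through the gel. In any event, S. aureus yields substantially more false verdicts in agar than in broth.

To correct this, change how the reporter is added. After seven days of colony growth on agar at 30°C, dispense 100 µL of nutrient broth carrying 5 × 10^5 CFU/mL into triplicate wells. Take readings at 24 and 48 hours, watching the controls, which can separate less cleanly on the second day. A positive well must not exceed the mean of the reporter-free blanks by more than four of their standard deviations.

Darkness needs checking too, since roughly one hit in two can fail to produce a zone on retesting. If you introduce another staphylococcus or production strain, run known producers and a nonproducer in both formats first, as some reporters, such as Escherichia coli Xen14, gain little from broth.

Write the release check with broth delivery followed by an independent inhibition assay.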